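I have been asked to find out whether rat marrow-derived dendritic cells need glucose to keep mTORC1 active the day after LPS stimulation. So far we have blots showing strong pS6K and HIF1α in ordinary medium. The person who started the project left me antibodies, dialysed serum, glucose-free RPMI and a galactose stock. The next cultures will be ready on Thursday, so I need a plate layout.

My deciding arm must have less glucose and no replacement sugar. The galactose stock is tempting, but LPS-activated mouse dendritic cells in galactose stop making the nitric oxide that blocks their respiration. They then make enough ATP to keep AMPK off and mTORC1 on. If rat cells do likewise, a swap alone would hide the dependence I am looking for.

1. I will activate for 8 hours in normal medium, since early activation needs glycolysis.
2. I will wash and switch to 10, 5, 2, 1 or 0 mM glucose with dialysed serum. If cells are scarce, I will keep 10 mM and one arm at 0–2 mM.
3. Separate wells will get 10 mM galactose to restrict glycolysis, both sugars to exclude direct galactose effects, or glucose with 20 nM rapamycin to define mTORC1 being off. The wells with both sugars should resemble glucose alone.
4. About 20 hours later, I will check viability and blot pACC, pS6K, pS6 and HIF1α together.
5. In parallel wells, I will calculate glycolysis as basal acidification minus acidification after 2-deoxyglucose, and ATP-linked respiration as basal oxygen consumption minus consumption after oligomycin. If the cells compensate in galactose, the first should fall and the second rise.
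6. I will check HIF1α activity with Phd3 mRNA, because Hif1a mRNA does not follow the protein.

Rising pACC with falling pS6K and pS6 in viable, low-glucose cells would support glucose dependence. Losing HIF1α would not settle it, since that protein also needs glucose through another, unresolved route and disappears in galactose while mTORC1 stays active.

These expectations come from qualitative blots in one mouse culture system, about a day after activation. I will let pACC tell me whether rat cells also escape energy stress in galactose.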